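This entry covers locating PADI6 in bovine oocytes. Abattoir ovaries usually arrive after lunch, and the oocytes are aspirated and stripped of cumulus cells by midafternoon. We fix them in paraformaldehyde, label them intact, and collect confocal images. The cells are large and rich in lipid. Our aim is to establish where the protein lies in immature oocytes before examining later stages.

1. Schedule primary staining for collection day. Large cells invite overnight incubation, but in mouse oocytes this can give lattice proteins such as PADI6 a false cortical ring. Overnight storage in buffer can do the same.
2. Use 4% paraformaldehyde for 30 minutes, wash, and apply 0.5% Triton X-100 for 30 minutes. Stronger detergent will not compensate for delay.
3. Give three five-minute washes in PBS with 1% BSA and 0.5% normal serum. These provide blocking without a long wait.
4. Immediately add primary antibody for one hour at room temperature. Treat this as a starting condition, since cattle oocytes may need longer.
5. If the day runs out, wash and refrigerate now, because the pattern keeps overnight after primary staining. Finish with one hour of secondary antibody at room temperature, wash, and mount.
6. On your first run, hold some fixed cells overnight before staining, because findings differ among laboratories and may not transfer to cattle. Calculate mean cortical over mean interior intensity in unsaturated equatorial images, excluding nuclei. An increase after holding signals an artifact.
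7. Verify any rim in cryosections, where antibody reaches the interior directly.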